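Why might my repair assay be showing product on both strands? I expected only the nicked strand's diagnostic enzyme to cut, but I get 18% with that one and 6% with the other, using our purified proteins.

Most likely, some of your substrate has stray nicks in the supposedly continuous strand, which direct repair to that strand. Your 18% against 6% still suggests the expected bias, but first digest untreated substrate with each enzyme to see how much is background.

- If the 6% appears only after the reaction, suspect stray nicks from substrate preparation or a contaminating nuclease. Check strand integrity on an alkaline gel, and incubate supercoiled plasmid with each protein in reaction buffer to look for nicking. Remake the substrate with less nickase and no UV exposure, or repurify the offending protein.
- If untreated substrate also gives 6%, you have contaminating homoduplex or cleavage of the mismatched site. Reduce the enzyme and digestion time, and if it persists, predigest the substrate and repurify the circles.
- If the DNA and proteins are clean, MutLα may be incising without strand direction. Leave out any manganese, try 100–150 mM salt and titrate down MutLα and RFC. Any supercoiled substrate left by incomplete nicking can contribute, because PCNA can load onto it in either orientation.

In the next experiment, include a reaction without MutS and one with relaxed, covalently closed heteroduplex, which should both be near background. A 5, 10 and 20 minute time course is also worthwhile, as strand bias is often clearest early.

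If the 6% remains unexplained, omit only polymerase. Cutting that persists isn't repair: your enzyme may be nicking the unrepaired site opposite a nearby MutLα nick, as PstI can at a site carrying an extra T.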